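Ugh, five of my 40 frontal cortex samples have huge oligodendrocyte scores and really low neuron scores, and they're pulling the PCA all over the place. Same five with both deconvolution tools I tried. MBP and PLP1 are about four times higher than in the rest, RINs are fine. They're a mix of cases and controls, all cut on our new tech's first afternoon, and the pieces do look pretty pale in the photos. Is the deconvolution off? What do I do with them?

The deconvolution is almost certainly right, and those five pieces contain a lot of white matter. Pale tissue, fourfold higher MBP and PLP1, good RINs and a single cutting session all point to cuts that went too deep. To confirm, have someone experienced look at the photos and source blocks, and check that MOBP and MAG are up while SNAP25 and SLC17A7 are down.

If tissue remains, I'd recut those five from the cortical ribbon, which is only about 2 to 4 mm thick, and resequence them. Re-extract two or three of the good samples alongside them so that you can spot a batch effect.

Otherwise, I'd drop them and use the other 35 for the main analysis. They include both cases and controls, so you mostly lose a little power. Decide before looking at the differential expression results, and report the exclusion as a dissection problem supported by the photos and markers. Then redo the filtering, normalisation, PCA and cell scores, since all were influenced by those five. If the remaining samples still show a white matter gradient, include the oligodendrocyte score as a covariate, bearing in mind that this could also remove real myelin changes in your disease.

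As a sensitivity analysis, run all 40 with the oligodendrocyte score in the model and compare fold changes. That can be your main analysis if you really can't spare the donors, but a linear term won't fully correct such different tissue. I wouldn't use ComBat, because the amount of white matter will vary between pieces.

Do check anything else cut that afternoon, and go over the grey and white matter boundary with your tech on a real block. It's an easy mistake in frozen tissue, and trimming off the pale edge before extraction usually prevents it.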